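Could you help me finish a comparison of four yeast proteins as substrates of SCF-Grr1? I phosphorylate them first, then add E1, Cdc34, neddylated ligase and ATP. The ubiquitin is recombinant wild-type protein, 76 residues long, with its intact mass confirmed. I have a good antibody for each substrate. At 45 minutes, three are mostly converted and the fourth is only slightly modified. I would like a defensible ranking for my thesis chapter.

The usual approach is to give every substrate identical reagents and compare rates. Its flaw appears when the shared ubiquitin is tagged, because His6 can depress modification of one substrate while the others behave normally. Your ubiquitin is the 76-residue wild-type protein, so there is no tag to interfere. The usual approach is sound here, and you have no need to compare ubiquitin forms.

First, replace the single endpoint with a time course, since three of your proteins are too near completion at 45 minutes to be told apart. Combine 170 nM E1, 0.25 µM Cdc34, 50 nM neddylated ligase, 75 µM of your present ubiquitin and 0.2 µM substrate. Start with 5 mM Mg-ATP at 30°C, and run each protein without ligase in parallel.

Second, transfer aliquots to SDS sample buffer at roughly 0, 2, 5, 15, 45 and 90 minutes. Blot with your four antibodies, keeping the unmodified bands within the detector's linear range.

Third, call that band's intensity U and work out 1 − U(t)/U(0) at every time. Fit the early, approximately straight portion, subtract the ligase-free slope, and order the proteins by the resulting rates. Repeat independently to see whether close rankings hold. Leave ladder intensity out of the score, as each antibody responds differently.

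Fourth, run a separate set with UbcH5b to learn whether the order depends on the E2. Should it be sluggish, use 1 µM E2 and 150 nM ligase for all four proteins.

If the fourth protein stays slow, you can write that it is the least efficient substrate in this system. Checking its folding, phosphorylation and binding to Grr1 may explain the difference. State the E2 and conditions beside the ranking, and reserve conclusions about turnover in living yeast for experiments in cells.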